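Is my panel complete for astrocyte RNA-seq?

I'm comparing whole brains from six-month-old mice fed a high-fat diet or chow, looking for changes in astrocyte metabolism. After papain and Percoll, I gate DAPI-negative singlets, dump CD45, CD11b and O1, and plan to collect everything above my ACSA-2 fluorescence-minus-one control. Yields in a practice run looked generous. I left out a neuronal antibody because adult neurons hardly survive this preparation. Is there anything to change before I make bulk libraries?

Bulk sequencing reads RNA from every sorted event, intact or not, and fragments lacking nuclei can pass as DAPI-negative singlets. Neuron death therefore won't protect you. Your gate includes ACSA-2-intermediate events, which bring neuronal and endothelial RNA despite the dump channel.

Gate high and intermediate events separately, use their different forward and side scatter profiles to place the boundary, and collect only the high population. Both signals should become very low. Evidence on the amount of contamination is limited, so first compare strict, broad and unsorted samples by Snap25 and Pecam1 qPCR.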